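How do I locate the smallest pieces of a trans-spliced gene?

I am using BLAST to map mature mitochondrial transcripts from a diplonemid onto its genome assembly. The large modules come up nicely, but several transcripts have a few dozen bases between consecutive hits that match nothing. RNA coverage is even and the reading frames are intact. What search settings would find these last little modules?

Best answer: Extend the two adjacent hits into their own genomic flanks before searching elsewhere. Work in transcript orientation, allow no gaps, and accept only two kinds of mismatch: genomic A against cDNA G, and genomic C against cDNA T. Diplonemid module ends often carry dense A-to-I and C-to-U editing, which can defeat BLAST even with a small word size. Your coverage and reading frames would look just as good in that case. If either flank, or both together, convincingly fills the hole, move the boundaries and add no module.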